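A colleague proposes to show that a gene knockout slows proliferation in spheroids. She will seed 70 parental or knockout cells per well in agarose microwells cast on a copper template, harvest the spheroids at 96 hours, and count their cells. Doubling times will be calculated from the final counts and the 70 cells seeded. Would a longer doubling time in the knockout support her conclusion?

The copper-cast agarose is the weak point. Its walls can keep roughly a tenth to half of the cells out of the aggregate, mostly for days, so unequal collection could masquerade as slower division. For each line, she should count test dispenses and inspect about five spare wells from top to bottom, at around two hours and the next day. If essentially every cell has joined, the delivered count stands. Otherwise, she should subtract those outside, trying air-formed wells if losses stay large. I would approve the plan once doubling times use these measured starting numbers.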